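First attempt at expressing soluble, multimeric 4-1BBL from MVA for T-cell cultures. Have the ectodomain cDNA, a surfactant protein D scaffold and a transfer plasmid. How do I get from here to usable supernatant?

I'd confirm that the fusion works transiently, then make two versions of the virus in parallel. Allow six to eight weeks.

1. Join a signal peptide, FLAG tag, SP-D without its lectin domain, a flexible linker and the 4-1BBL ectodomain, in that order. Also make a collagen-free version, keeping the N-terminal peptide, coiled coil and linker. Use the mH5 promoter and silently remove vaccinia early terminators (T5NT), which transient tests miss.
2. Transfect MVA-infected BHK-21 cells and blot the supernatant at 24 to 48 h. The promoter needs infection to work. Take both forward even if the collagen-free one looks weaker, since collagen-containing SP-D fusions can express well transiently but poorly from the vaccinia genome. This is untested for 4-1BBL in MVA.
3. For recombination, infect at an MOI of 0.05, transfect 1 to 2 µg plasmid per six-well well 90 minutes later, and harvest at 48 h.
4. Plaque-purify using your plasmid's marker until PCR shows no parental virus, usually four to six rounds. Sequence, expand and titrate.
5. Infect at a matched MOI of 2 to 5, change to low-serum medium and collect at 48 h. Adding 50 µg/ml ascorbate supports collagen assembly.
6. Clarify, filter at 0.1 µm to deplete virus, and check protein recovery and residual infectivity. Freeze aliquots at −80 °C.
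7. Titrate from 1:4 to 1:256 on T cells with suboptimal anti-CD3, reading IFN-γ or proliferation at 72 h. Include identically treated parental MVA supernatant. Keep the virus giving more activity per volume.

If activity is weak, concentrate tenfold and check yield on a reducing blot and disulfide-linked assembly on a non-reducing one. If you only need the protein, HEK293 transfection with a CMV plasmid delivers virus-free supernatant within a week.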